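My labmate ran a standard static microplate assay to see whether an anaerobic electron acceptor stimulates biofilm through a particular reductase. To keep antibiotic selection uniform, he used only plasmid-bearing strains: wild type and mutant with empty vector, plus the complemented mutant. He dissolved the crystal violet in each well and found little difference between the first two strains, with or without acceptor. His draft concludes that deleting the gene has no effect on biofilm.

That conclusion goes beyond what his totals can show. The acceptor may stimulate attachment chiefly on the well floor, where oxygen is scarce. His extracts also contained the ring from the liquid surface, and carrying an empty vector can make that ring large enough to obscure a response that would otherwise double the reading.

The repeat needs two main changes. He should add plasmid-free wild type and mutant, with and without acceptor, to test the gene free of the vector and antibiotic. How widely vectors affect rings is unknown, so this also checks his own system.

He should also inspect the stain before dissolving it. Using detachable flat-bottom strips, he can photograph dried wells sideways and from underneath, then score ring and floor independently. If rings dominate or differ among strains, he should quantify the floor from the images. Having named his primary measure in advance, he can compare acceptor responses for floor, ring and total.

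Totals will suffice if rings prove modest or the effect is large. Measuring the respiration product would confirm complementation independently.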